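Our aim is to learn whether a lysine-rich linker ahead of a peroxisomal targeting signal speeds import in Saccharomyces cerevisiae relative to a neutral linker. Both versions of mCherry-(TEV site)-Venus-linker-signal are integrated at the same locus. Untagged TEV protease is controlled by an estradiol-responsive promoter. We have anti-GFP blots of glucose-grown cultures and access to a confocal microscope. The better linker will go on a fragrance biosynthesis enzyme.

We will decide between the linkers by how much mCherry reaches peroxisomes, since it can get there only while still joined to the signal. The blots cannot settle this. TEV bound to a folded reporter may be carried inside and cleave it after arrival, flattening even a tenfold gap. That route is likely but unproven.

Estradiol doses will span roughly a hundredfold range of protease expression, alongside a strain lacking protease. Venus should always be punctate, as should mCherry in that strain. Both linkers will be analysed at one dose giving quantifiable diffuse and punctate mCherry.

Venus spots will define peroxisomes. After subtracting background, we will divide mean mCherry brightness in the spots by that in the cytosol to obtain B. Import before cleavage is then f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is assumed to be 0.0085.

The linker with reproducibly higher f will advance. We will report f as approximate and retest on the fragrance enzyme, because residues upstream of the signal affect import.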